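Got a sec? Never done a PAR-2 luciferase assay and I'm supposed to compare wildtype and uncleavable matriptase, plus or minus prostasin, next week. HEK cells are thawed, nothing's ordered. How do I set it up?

Use a serum response element (SRE) reporter, cotransfected with PAR-2, matriptase, HAI-1 and full-length, active prostasin with its membrane-anchoring signal intact. Adding soluble prostasin instead can make uncleavable matriptase look dead even while wildtype responds, probably because the weakly active zymogen needs its partner in the same membrane.

Today, order SRE-firefly and TK-Renilla plasmids, a dual luciferase kit, transfection reagent, white poly-D-lysine 96-well plates and a PAR-2 agonist peptide. Expression plasmids are the likeliest delay, so borrow any you lack, including wildtype prostasin, inactive prostasin (S238A) and catalytically dead matriptase (S805A in human). Don't skip HAI-1, which supports matriptase expression and limits spontaneous activity.

On Monday, seed 20,000 cells per well. On Tuesday, transfect each well with about 30 ng reporter, 3 ng Renilla, 20 ng PAR-2, 10 ng matriptase and 10 ng HAI-1, with or without 10 ng prostasin plasmid, made up to 100 ng with empty vector. Use master mixes. On Wednesday evening, change to serum-free medium, gently because HEK cells lift easily. On Thursday, lyse in 20 microliters of passive lysis buffer and read both luciferases.

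Run vector, wildtype, uncleavable and dead matriptase, each with active, inactive or no prostasin, in triplicate. Add agonist wells (50 to 100 micromolar for the standard peptide, six hours before lysis) and wells without transfected PAR-2, since HEK cells have some of their own.

Divide firefly by Renilla and compare each construct with its own no-prostasin wells and with vector plus prostasin. Treat next week as a pilot, then do three independent runs and blot for comparable expression. If the peptide fails, troubleshoot the reporter, receptor and starvation. If wildtype is already high without prostasin, increase HAI-1 equally for all constructs.

Don't assume uncleavable means inactive: with active prostasin and HAI-1 coexpressed, the R614Q mutant should signal about as well as wildtype, so S805A is your true negative. If yours is a different substitution, include R614Q as a control.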